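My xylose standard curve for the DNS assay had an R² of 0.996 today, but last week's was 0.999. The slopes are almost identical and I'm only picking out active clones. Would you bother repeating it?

No, I wouldn't repeat it. An R² of 0.996 is perfectly good for DNS, and small differences in pipetting or heating easily account for the change. The matching slopes tell you the assay is behaving as it did last week.

For picking clones, your background matters more, because lysates and media can contain reducing sugars. Compare against an empty vector control with substrate, take anything more than about three standard deviations above its mean, and retest the borderline ones in duplicate. Go ahead with today's curve.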